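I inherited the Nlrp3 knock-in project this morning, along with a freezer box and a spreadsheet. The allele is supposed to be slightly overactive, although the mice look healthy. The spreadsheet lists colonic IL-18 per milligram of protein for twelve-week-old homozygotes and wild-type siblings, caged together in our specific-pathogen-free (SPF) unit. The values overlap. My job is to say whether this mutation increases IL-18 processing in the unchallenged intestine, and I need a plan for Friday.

I should compare the genotypes germ-free, with SPF groups alongside. Every mouse in that spreadsheet carried commensals that induce IL-18, possibly enough to bury a weak allele's contribution. Careful sibling matching leaves all of that in place. Removing the microbes should take wild types almost to zero, so anything the mutation sustains could stand out.

That means transferring heterozygous embryos into germ-free fosters, intercrossing in isolators, and checking sterility by culture and 16S PCR. Since it will take months, I'll measure serum IL-18 now to help make the case. Could I stimulate macrophages instead? A strong stimulus might drive both genotypes equally, so that wouldn't settle it.

I'll run whole ileum and colon from all four age- and sex-matched groups together. Per segment, I want the germ-free genotype difference minus the SPF difference. I'll only claim more processing if the mutants' 18 kDa band is stronger.

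The precedent is slim and may not extend to Nlrp3, which could need microbial priming. I must check that my wild-type background really drops, and read any germ-free null cautiously.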